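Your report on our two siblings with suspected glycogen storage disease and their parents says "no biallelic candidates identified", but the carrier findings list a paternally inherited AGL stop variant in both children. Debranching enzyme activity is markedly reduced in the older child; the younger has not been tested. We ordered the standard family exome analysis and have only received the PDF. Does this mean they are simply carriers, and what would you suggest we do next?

No, this result does not establish that they are simply carriers. Markedly reduced debranching enzyme activity together with an AGL stop variant makes glycogen storage disease type III likely in the older child, and a strong possibility in the younger. "No biallelic candidates" means only that the standard analysis did not find a qualifying second variant, which we would expect on the maternal copy.

The main possibilities are these:

- A maternal variant was sequenced but filtered out, such as an uncertain missense, synonymous or near-splice change, or a poorly called indel. A filter requiring one variant from each parent can also discard a variant found in both children if it was missed in their mother, especially beside repetitive sequence. Manual review can recover it.
- One or more exons are deleted, duplicated or poorly covered. This needs coverage and copy-number analysis, followed by a targeted dosage assay or fill-in sequencing.
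- The variant is deep intronic, regulatory or a rearrangement that exome sequencing cannot see. This needs genome sequencing, ideally with RNA studies.

As a first step, please send us the enzyme report and clinical details and request a targeted AGL reanalysis, which normally needs no new samples. Ask for all AGL variants regardless of filters, exon-level coverage, copy-number results and whether the children share a maternal haplotype. If both children have a rare variant called in neither parent, the parents' reads should be inspected before it is rejected, with Sanger confirmation in all four if it looks real. You can also request the VCF and BAM files for independent review, since the PDF does not show what was excluded.

In parallel, I would measure enzyme activity in the younger child. If reanalysis is negative, proceed to family genome sequencing and AGL RNA analysis in blood or fibroblasts. Should those also be negative, repeat the older child's enzyme assay and revisit other glycogen storage disorders.

Both children should be under a metabolic specialist now, with assessment of glucose control, liver function, creatine kinase and the heart, and a plan for feeding and illness. Treatment should not wait for the second variant. The parents should be offered genetic counselling on a provisional 25% recurrence risk, and the mother should not be told that she is a non-carrier.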